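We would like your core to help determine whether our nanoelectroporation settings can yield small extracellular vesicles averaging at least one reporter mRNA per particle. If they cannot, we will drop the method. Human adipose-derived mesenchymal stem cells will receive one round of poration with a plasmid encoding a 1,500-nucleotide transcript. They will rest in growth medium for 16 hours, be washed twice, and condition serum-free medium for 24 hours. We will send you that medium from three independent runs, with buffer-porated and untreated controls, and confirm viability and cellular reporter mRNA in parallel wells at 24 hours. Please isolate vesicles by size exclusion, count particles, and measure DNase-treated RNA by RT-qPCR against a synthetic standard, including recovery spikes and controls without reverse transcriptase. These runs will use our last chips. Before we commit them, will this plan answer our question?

Because a low number will make you abandon the method, the plan has to catch the vesicles when they are best loaded. The measurement itself looks sound. DNase and the controls without reverse transcriptase address plasmid carryover, the spikes reveal RNA losses, and the synthetic standard gives absolute copies. A 1,500-nucleotide transcript can fit inside a small vesicle, and your parallel wells will expose failed delivery or dying cells.

When would the loaded vesicles leave those cells? Poration is a single, brief injury, and the calcium entry and membrane repair that stimulate release begin promptly. Plasmid transcription can start within hours. Strong secretion and abundant transcript may therefore overlap mainly during your 16-hour rest, and you would discard everything released in that period. We would receive only the output from hours 16 to 40.

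Expression may persist, and I cannot tell where your peak falls. But finding reporter mRNA in cells at 24 hours would not show that they were still exporting it efficiently. If early vesicles averaged two copies and later ones averaged a tenth of a copy, we would accurately report a tenth, every control would pass, and you would drop a method that had met your target. You would also have no chips left to discover the mistake.

Saving the growth medium would only partly help, assuming it contains serum. Serum vesicles and some lipoproteins emerge from size exclusion alongside your vesicles, inflating the particle count and again lowering the apparent copies per particle. The early collection needs a clean medium. Earlier serum withdrawal may stress the cells, although your planned viability check should show whether that is serious.

I would not commit the chips to the present schedule, since it could confirm success but could not establish failure. Wash the cells into serum-free medium as soon as they are attached after poration, then collect and replace it at 8, 16 and 40 hours, treating the controls identically. Send us the fractions separately, and judge the method on whichever interval performs best consistently across the three runs.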